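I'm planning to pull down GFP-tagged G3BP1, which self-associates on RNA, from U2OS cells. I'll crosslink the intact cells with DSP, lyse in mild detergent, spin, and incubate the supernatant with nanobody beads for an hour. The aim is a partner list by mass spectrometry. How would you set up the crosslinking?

Best answer: You're making complexes bigger just before sorting by size, and any such cleanup can skew what remains. DNA purification beads do this when short strands stay in the discarded liquid, leaving mostly long ones. Your spin could remove the best-connected G3BP1, taking its partners off your list.

That is a suspicion for your bait, but a fragment of another RNA-binding protein, FMRP, mostly pellets at the usual 0.5–1 mM DSP, probably through network formation. It remains soluble around a hundredfold lower, at 1–10 µM.

Begin near 10 µM for 30 minutes at room temperature, and cover 0.5–100 µM plus zero, rather than halving the standard dose a few times. Blot matched amounts of pellet and supernatant. Pick the highest dose that adds no G3BP1 or known partner to the pellet, then look for crosslinked species on a non-reducing gel.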